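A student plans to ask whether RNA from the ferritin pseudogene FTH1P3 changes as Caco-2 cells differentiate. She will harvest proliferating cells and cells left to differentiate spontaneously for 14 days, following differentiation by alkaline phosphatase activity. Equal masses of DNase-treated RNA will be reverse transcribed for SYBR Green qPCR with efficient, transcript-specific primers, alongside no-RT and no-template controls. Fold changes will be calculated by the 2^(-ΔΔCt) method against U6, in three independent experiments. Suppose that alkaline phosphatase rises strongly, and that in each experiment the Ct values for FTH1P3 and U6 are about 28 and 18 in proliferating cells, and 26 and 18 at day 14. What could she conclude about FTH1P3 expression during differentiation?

SYBR Green reports any double-stranded product, so I first ask what else could give a Ct of 26 to 28. Parent FTH1 RNA is abundant, but the primers are transcript-specific. Genomic DNA would give the same amplicon as this intronless pseudogene's transcript, but she uses DNase and measures what remains with no-RT controls. To create the shift, DNA would have to supply about three quarters of the day-14 signal, and that no-RT well would come up within about half a cycle of the sample. She could hardly miss that, whereas a gap of five cycles limits it to roughly 3%.

Could the reference mislead me? Differentiation might alter U6, but it reads 18 in both states from equal RNA masses. Hiding a fourfold loading or reverse transcription difference would need an equal and opposite change in U6 each time, which is unlikely. If FTH1P3 were unchanged, I would expect its Ct to stay near 28.

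ΔCt falls from 10 to 8, giving a ΔΔCt of −2. With the negative controls clean, she can conclude that FTH1P3 RNA is about fourfold more abundant, relative to U6, in differentiated day-14 cells than in proliferating cells. The rise accompanies differentiation, without showing that it drives it.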